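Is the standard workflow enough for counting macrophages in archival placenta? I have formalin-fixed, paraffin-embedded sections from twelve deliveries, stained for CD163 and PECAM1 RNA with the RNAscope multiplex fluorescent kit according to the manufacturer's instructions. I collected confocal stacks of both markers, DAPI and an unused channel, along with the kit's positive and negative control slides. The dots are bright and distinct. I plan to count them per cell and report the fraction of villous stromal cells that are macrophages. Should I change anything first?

Your plan is fine as it stands. There is a reason to revisit amplification when paraffin sections are stained by hybridization chain reaction overnight with 60 nM of each hairpin. Excess hairpins can then contribute nonspecific signal, and a tenfold dilution is worth testing. You used RNAscope, which builds its signal from sequentially hybridized amplifiers followed by dye deposition. It has no polymerizing hairpins, so keep the reagents and timing as specified and proceed with the ordinary analysis.

1. Score the control slides against the manufacturer's criteria. The positive control tells you whether usable RNA survived in each block, and the negative control shows the assay background.
2. Outline the villous stroma, leaving out folds, torn edges and the trophoblast layer.
3. Use the empty channel to remove autofluorescent objects, especially red blood cells.
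4. Segment the DAPI nuclei and enlarge each outline slightly to capture nearby cytoplasm, without letting neighbors overlap.
5. Detect dots with consistent settings across samples and controls, and assign them to cells. Where dots fuse into clusters, use integrated intensity, since a cluster counted as one dot understates expression.
6. Plot the counts per cell for each gene and place the cutoff at the upper tail, clear of the negative control. Overlay the calls on the images to confirm it.
7. Check that CD163-positive cells look like stromal macrophages and that strongly PECAM1-positive cells line vessels. Review double positives individually, because outlines beside a capillary can collect a neighbor's dots and macrophages can express some PECAM1.
8. Divide the macrophage count by the number of retained stromal cells in each placenta, and treat each delivery as one replicate.

Provided the routine controls pass, the images you already have will answer your question.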